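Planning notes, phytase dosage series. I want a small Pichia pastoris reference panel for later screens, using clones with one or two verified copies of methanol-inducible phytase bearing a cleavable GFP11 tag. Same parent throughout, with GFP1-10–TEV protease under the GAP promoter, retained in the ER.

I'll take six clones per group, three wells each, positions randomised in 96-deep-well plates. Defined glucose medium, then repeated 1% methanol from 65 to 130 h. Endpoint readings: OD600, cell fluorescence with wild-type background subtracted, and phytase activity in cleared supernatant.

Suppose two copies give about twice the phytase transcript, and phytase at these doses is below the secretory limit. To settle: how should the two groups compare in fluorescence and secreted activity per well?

Below the secretory limit, twice the transcript should send about twice as much phytase through the ER. Each tag that complements GFP1-10 leaves a retained fluorophore, while the cleaved enzyme is secreted. Both signals therefore reflect accumulated production. GFP maturation takes roughly hours, which is short against 65 h of induction.

Constitutive sensor expression could slow growth, but both groups carry the same burden. Even if doubling time lengthened from roughly two to three hours, ten doublings would take only 30 h, so both should exhaust their glucose well before induction. They then receive equal methanol. Erasing a twofold difference would require the extra phytase copy to roughly halve the productive biomass, which is unlikely at these doses and would show in OD600.

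The sensor could also run out. As rough estimates, 10–50 mg/L of a 50 kDa phytase represents 0.2–1 µmol of tag per litre of culture. A similarly sized sensor at 1% of 3–5 g/L cell protein supplies about 0.6–1 µmol per litre. These amounts are close enough that some compression is possible. However, GAP continues to supply sensor on methanol, at a reduced rate, and probably only some tags are captured during ER transit. Equal fluorescence would require one copy already to consume nearly all available sensor, and nothing given points to that.

The two-copy clones should therefore show about twice the secreted activity per well and clearly higher background-subtracted fluorescence, approaching twofold, at similar OD600. The ranking should hold after normalising to OD600, making the panel suitable as planned.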